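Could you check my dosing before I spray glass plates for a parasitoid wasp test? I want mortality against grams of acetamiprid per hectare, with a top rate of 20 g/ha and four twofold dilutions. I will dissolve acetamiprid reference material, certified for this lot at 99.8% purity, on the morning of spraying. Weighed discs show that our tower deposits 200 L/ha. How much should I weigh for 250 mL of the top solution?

Weigh 25.05 mg and go ahead as planned.

A calculation like this can mislead when the starting material is a commercial formulation whose strength is known only from its label. The true content may be different, shifting every rate by the same proportion, so such a pack needs assaying first. You are using reference material with a certified purity for its lot. Its content is already established, and another assay of the powder would add little.

1. Divide 20 g/ha by 200 L/ha to get a top concentration of 0.100 g/L.
2. Multiply by 0.250 L to get 25.0 mg, then divide by 0.998 to allow for purity.
3. Dissolve the material completely and make up to volume. Dilute serially for 10, 5, 2.5 and 1.25 g/ha.
4. Spray control plates with the carrier alone, then work from the lowest rate upwards, keeping your routine checks on solutions and deposits.

You can then fit mortality against rate in the usual way.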